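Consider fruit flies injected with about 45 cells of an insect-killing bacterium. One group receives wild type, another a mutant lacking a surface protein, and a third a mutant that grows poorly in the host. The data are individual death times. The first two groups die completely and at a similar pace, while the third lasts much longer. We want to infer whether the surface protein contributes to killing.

Suppose, as a simplification, that each cell independently establishes lethal infection with probability p. With a Poisson mean of m cells, survival is exp(−mp). For an illustrative p of 0.3, halving p leaves survival near zero at 45 cells. At 10 cells, it raises survival from 5% to 22%. A hundredfold defect shows at either dose, so detecting one cannot validate a negative result.

Hence, dilute wild type in threefold steps to 90–95% mortality. Compare strains by log-rank test there and threefold higher, with matched plate counts, before judging the protein dispensable.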